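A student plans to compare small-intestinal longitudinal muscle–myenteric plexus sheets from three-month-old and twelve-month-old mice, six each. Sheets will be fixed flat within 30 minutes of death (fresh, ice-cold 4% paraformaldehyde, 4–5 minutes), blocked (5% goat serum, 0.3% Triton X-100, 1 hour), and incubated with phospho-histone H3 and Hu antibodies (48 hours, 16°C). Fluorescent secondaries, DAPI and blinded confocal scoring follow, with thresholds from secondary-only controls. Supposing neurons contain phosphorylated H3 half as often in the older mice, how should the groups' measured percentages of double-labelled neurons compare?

Following the phosphate from the living neuron, I first see a chance to lose it to phosphatases before fixation. Thirty minutes could cost some signal, but to erase a twofold difference, young tissue would have to lose half its positives relative to old. With matched handling, that seems unlikely.

Next I wonder whether five cold minutes fixes enough to survive detergent and two days of incubation. The sheet is very thin, so fixative reaches it quickly, and H3 is already held in chromatin. Some soluble Hu could wash out, but that would generally remove neurons from both numerator and denominator. Light fixation is more likely to weaken staining than to create a nuclear phospho-epitope, and both ages receive the same treatment.

At imaging, lipofuscin in older neurons could add false positives. However, it is granular, cytoplasmic and visible in secondary-only tissue of the same age. Confocal scoring against DAPI should exclude it, along with positive nuclei of neighbouring cells.

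I therefore expect the older mice to show about half the percentage of double-labelled neurons seen in the younger mice, even if both values run somewhat low. That measures H3 phosphorylation, which alone would not establish that neurons divide.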